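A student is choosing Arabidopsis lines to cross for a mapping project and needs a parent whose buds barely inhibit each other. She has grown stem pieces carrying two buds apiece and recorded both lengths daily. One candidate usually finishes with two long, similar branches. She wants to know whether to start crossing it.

**1. How does a stem piece come to carry two similar branches?**

The buds may elongate together. Alternatively, one suppresses the other, stops growing, and is then caught up. Only the first history supports weak competition. Both give a final relative growth index (RGI, longer length divided by combined length) near 0.5, and the second can be frequent enough to lower a line's mean.

**2. What should she check before crossing?**

She should plot top against bottom bud length for every piece, connecting the days in order. Diagonal paths mean shared growth, paths along an axis mean dominance, and paths that leave an axis sharply for the diagonal mean catch-up. She should count each kind per line and use length-versus-time curves to see whether the second bud started as the first slowed.

**3. Which result justifies the cross?**

Mostly diagonal paths do. If sharp turns predominate, she should choose another parent, because she could end up mapping early branch arrest in a line whose buds compete strongly.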